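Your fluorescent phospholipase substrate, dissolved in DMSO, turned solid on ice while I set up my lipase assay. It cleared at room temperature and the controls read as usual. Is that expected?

Yes, that's expected. DMSO freezes at about 18.5°C, so it goes solid on ice, in the fridge and sometimes even on a cool bench. Since the stock cleared and your controls read as usual, there's no reason to doubt the run or replace the substrate.

For next time, a few habits will keep it consistent:

- Keep the working aliquot at room temperature during setup, wrapped in foil or in an amber tube. The enzyme can stay on ice.
- Let the tube warm fully before opening it. DMSO readily absorbs moisture, which makes lipid substrates less soluble.
- Thaw it completely, then vortex and spin briefly before pipetting. The liquid in a partly frozen tube can be more concentrated than the stock as a whole.
- Dilute into room temperature buffer with prompt mixing, unless your protocol says otherwise, and keep the final DMSO concentration the same in every well.
- Store the rest tightly capped and dark at the temperature on the label, usually −20°C. Small aliquots save it from repeated opening and thawing.

If a future aliquot stays cloudy after thawing, a few minutes at 30 to 37°C and a vortex will usually bring it back into solution. Only persistent particles, a rising no-enzyme blank or a falling positive control would make me compare it with a fresh aliquot. This one is fine to keep using.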